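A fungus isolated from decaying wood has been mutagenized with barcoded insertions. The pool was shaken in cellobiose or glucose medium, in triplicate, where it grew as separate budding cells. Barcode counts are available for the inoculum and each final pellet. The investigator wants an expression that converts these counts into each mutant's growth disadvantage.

Barcode counts track fitness when each lineage is sampled as many independent, mixed units. Fusing hyphae may break that condition, which is why molds are better grown on agar and sampled as new conidia. This fungus buds into separate cells, so the liquid pellets are suitable.

A lineage doubling d times, in a pool doubling D times, changes its share by a factor of 2^(d − D). Therefore, log2(final share / initial share) = d − D. Average this within genes, check replicates as usual, and subtract the glucose score from the cellobiose score.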